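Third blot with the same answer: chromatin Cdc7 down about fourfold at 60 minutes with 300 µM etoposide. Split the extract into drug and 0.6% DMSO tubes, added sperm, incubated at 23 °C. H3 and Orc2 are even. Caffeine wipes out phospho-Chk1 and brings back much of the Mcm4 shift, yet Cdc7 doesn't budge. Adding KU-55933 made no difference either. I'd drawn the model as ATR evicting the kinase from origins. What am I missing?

The likeliest cause is adding etoposide before the sperm. It can trap topoisomerase II on decondensing chromatin and stunt the nuclei, which probably limits Cdc7 import and recruitment. This varies between labs, so check it in your extract.

Your data suggest that Cdc7 loss is independent of ATR and ATM. Caffeine evidently worked, yet Mcm4 phosphorylation recovered without Cdc7 returning. I'd draw two branches: etoposide lowers chromatin Cdc7 by another route, while the checkpoint favours Mcm4 dephosphorylation by PP1. Losing the shift probably needs both, because Cdc7 is normally in excess in extract.

I'd test these explanations for the Cdc7 loss, in order:

1. Cdc7 may never load fully. Even H3 and Orc2 wouldn't exclude impaired chromatin remodelling, licensing or nuclear assembly. Sample at 15, 30, 45 and 60 minutes, compare total chromatin Mcm4 and topoisomerase II, and inspect the nuclei. In parallel, add etoposide after assembly, at about 30 minutes, with and without caffeine, and confirm that it still induces phospho-Chk1. I'd expect normal-sized nuclei, more Cdc7 and a normal Mcm4 shift. A fall in Cdc7 below both the pre-addition level and matched vehicle would instead support eviction.
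2. Loss of topoisomerase II function may matter more than breaks. Compare ICRF-193, a catalytic inhibitor, with EcoRI, which makes breaks directly.
3. Breaks may signal through DNA-PK, which your inhibitors largely spare. If EcoRI reproduces the loss, try NU7441.

Start with the late addition, since it tests the word eviction directly. Blot for Drf1, the main Cdc7 partner in eggs, and include total extract to exclude degradation. If only early addition lowers Cdc7, describe it as reduced recruitment, and confirm ATR independence with a selective inhibitor such as VE-821. Then use late addition for your checkpoint experiments.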